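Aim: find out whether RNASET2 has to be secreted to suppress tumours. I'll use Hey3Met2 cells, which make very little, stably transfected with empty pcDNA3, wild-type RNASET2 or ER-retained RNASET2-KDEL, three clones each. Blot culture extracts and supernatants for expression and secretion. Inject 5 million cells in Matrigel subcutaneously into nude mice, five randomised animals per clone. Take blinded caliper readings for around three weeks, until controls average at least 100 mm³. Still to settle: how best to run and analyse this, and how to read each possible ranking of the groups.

Your comparison depends on the clones behaving in mice as they do in culture, so I first considered silencing once selection is removed. To mislead you, it would have to occur early and preferentially across the independent KDEL clones. Over three weeks, with the same vector and promoter, that is unlikely, particularly if wild type still suppresses. Blotting or staining the excised tumours is sufficient reassurance.

The tag itself matters more for interpretation. KDEL retrieval can saturate, although your supernatant blots should reveal substantial leakage. Retention can also reduce delivery to lysosomes, so compare the processed forms in your extracts. This limits how specifically you can attribute a loss of activity to secretion, but leaves the comparison informative.

I would go ahead, choosing wild-type and KDEL clones with comparable total expression and similar growth in culture. Calculate volume as length times width squared divided by two, end all groups together, and weigh the tumours. Fit log volume over time with construct as a fixed effect and clone and mouse as nested random effects. Your replication is three clones per construct, so show each clone and estimate the KDEL versus wild-type difference directly. Matrigel contributes to early readings, so give more weight to later growth and confirm tumour content histologically.

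If wild-type tumours are small and KDEL tumours match empty vector, suppression requires trafficking beyond the ER, supporting a need for secretion. Rescue with extracellular RNASET2 would make that specific. If both constructs suppress equally and KDEL supernatants are essentially clear, normal secretion is dispensable, although release from dying cells remains possible. Intermediate KDEL tumours suggest partial dependence or leakage, while KDEL tumours smaller than wild type suggest intracellular activity or ER stress. If wild type fails to suppress, the experiment cannot answer the secretion question, whatever KDEL does.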